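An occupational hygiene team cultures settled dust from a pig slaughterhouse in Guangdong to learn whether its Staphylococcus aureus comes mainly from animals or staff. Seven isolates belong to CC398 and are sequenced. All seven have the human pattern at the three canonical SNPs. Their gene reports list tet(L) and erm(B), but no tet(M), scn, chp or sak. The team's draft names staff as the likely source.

**Question 1. Do the SNPs and the absence of tet(M) justify the draft?**

They do not. Both argue only against the classic livestock lineage. A separate animal-adapted CC398 clade in China, which includes pig MRSA, types as human. The missing immune evasion genes and the presence of tet(L) make it a strong candidate here.

**Question 2. How should the team establish the lineage?**

They should build a recombination-masked core-genome tree that includes Chinese animal genomes, both methicillin-susceptible and resistant, with worker, patient and international references. Without regional animals, the clade could pass for another human branch. After mapping hosts, SCCmec, resistance genes and immune evasion genes, they should assign regional livestock ancestry wherever supported clustering with animals agrees with gene content. Ambiguous placements stay unresolved.

**Question 3. What would remain uncertain?**

Ancestry does not show who shed the bacteria, since workers can carry animal strains. The clade's frequency is also poorly known because farm sampling is sparse. Sequencing isolates from arriving pigs and staff would help with both questions.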